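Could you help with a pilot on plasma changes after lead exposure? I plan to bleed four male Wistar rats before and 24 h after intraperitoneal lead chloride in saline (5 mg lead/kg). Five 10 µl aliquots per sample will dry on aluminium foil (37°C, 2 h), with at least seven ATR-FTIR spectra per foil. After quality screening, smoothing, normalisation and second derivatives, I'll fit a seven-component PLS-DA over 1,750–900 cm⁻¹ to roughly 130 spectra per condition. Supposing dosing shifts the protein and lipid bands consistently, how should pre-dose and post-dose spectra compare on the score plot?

I start with the fact that these 260 or so spectra come from only four rats, so a seven-component model has room to learn individual quirks. However, each rat appears in both classes. Its stable plasma signature contributes about equally to each side, provided screening leaves the numbers balanced, and so carries little information about the class label. Differences between rats could form subclusters, but to obscure a consistent shift they would have to be comparably large and lie along the same spectral direction. PLS-DA seeks the direction that tracks the label, so I expect mostly spread within each group.

What wouldn't cancel in that pairing? The second sample also follows an injection, an earlier bleed and another day of handling, and it may be dried and measured in a different session. Normalisation and second derivatives remove much of the thickness and baseline variation, but not haemolysis or differences in residual water. With identical collection and drying, and interleaved measurements, I'd expect the technical differences to be small beside a consistent change in the strong protein and lipid bands. The injection and bleed could contribute a real biological change, which affects how much I attribute to lead but gives me no reason to expect the separation to vanish.

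Given the shift you suppose, I expect pre-dose and post-dose spectra to form two distinct clusters, mainly along the first one or two latent variables, with all four rats moving in the same direction and perhaps some grouping by rat within each cluster. The loadings should feature amide I and II near 1,650 and 1,545 cm⁻¹ and the lipid ester band near 1,740 cm⁻¹. I'd assess prediction by leaving out one whole rat at a time, and add saline-injected rats in the follow-up to establish how much of the change is specific to lead.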